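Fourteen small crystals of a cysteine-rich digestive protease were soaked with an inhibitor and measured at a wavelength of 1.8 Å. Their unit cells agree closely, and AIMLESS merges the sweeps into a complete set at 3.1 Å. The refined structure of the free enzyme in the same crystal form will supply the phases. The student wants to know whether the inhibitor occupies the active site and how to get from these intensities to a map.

Each Friedel pair can be written as F ± ΔF/2. For sulfur, ΔF is about 1% of F, so a 1% scaling mismatch between mates rivals the whole difference. Weak multi-crystal sulfur phasing therefore calls for local scaling and anomalous weighting in phenix.scale_and_merge.

Here the known structure supplies the phases, and the map uses the mean amplitude F, which that mismatch barely changes. Keep the AIMLESS merge, refine the free enzyme model against it, and inspect the mFo − DFc map for inhibitor density in the active site.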